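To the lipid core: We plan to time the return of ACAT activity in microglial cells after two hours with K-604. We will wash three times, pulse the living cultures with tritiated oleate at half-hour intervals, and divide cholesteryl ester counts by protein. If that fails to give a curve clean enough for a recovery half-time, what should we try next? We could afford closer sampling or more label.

Before buying either, consider that your signal comes from a reaction with two substrates, and you control only one. When a drug disturbs something that a readout requires, the disturbance is recorded as though it were the effect under study. Worm researchers meet this with the sulfide donor GYY4137, which appears to quench a superoxide dye by unknown chemistry and so seems to abolish superoxide.

Your uncontrolled ingredient is cholesterol, and it is known to push the other way. It builds up near ACAT within minutes of inhibition and is esterified in a burst after washout. Expect counts above vehicle and a half-time that is too short. Closer sampling would only trace the burst more finely, and dividing by total cholesterol would miss so local a change.

Send us lysates instead, made in buffer with 2.5% CHAPS and 1 M KCl. We will dilute 10 µL into 100 µL of phosphatidylcholine–taurocholate micelles containing 1.8 mM cholesterol, then assay with labeled oleoyl-CoA for ten minutes at 37°C. K-604 inhibition remains detectable despite the detergent and dilution. Please include an unwashed dose series to confirm this, and identically washed vehicle wells for every time point.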